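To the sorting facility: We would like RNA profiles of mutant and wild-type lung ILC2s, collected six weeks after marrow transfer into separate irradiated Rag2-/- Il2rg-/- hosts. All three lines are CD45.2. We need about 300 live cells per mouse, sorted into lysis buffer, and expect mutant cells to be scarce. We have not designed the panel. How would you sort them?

You will be naming each tube after its donor, although the tissue comes from another animal with the same allelic marker. Any resident cells that pass the gate get collected too, and they make up the largest share where the wanted cells are rarest. Your mutant libraries could thus contain proportionally more host RNA, and an immature profile might be misread as an effect of the mutation.

Rag2-/- Il2rg-/- lungs can retain immature Lineage- CD127+ cells, some rich in Gata3, so even Gata3 expression in your libraries would not establish donor origin. These cells lack ST2 and CD25. Experience differs among labs, so please let us check your colony with untransplanted hosts, irradiated like the rest.

We would sort live CD45+ Lineage- CD127+ ST2+ CD25+ cells, after verifying that this gate is essentially empty in those controls and well populated in wild-type recipients. Gata3 and RORγt staining requires fixation, so we would confirm them on a separate aliquot. If the mutants yield only cells without ST2 and CD25, these could be host cells, arrested donor cells or donor cells with altered markers. Genotype a sorted sample, or repeat with congenic hosts, before calling their RNA mutant.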